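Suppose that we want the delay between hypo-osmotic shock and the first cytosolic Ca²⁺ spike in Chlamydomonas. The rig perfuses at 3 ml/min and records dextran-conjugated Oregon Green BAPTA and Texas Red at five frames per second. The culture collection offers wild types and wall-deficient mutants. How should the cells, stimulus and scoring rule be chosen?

Dye accumulating in organelles is a familiar concern, but the dextran conjugates largely prevent it. The less obvious hazard lies in the temptation to amplify a response by deleting whatever seems to oppose it. Biological parts seldom have just one job, and the apparent obstacle may be needed for the response to begin.

One might expect a cell without a wall to stretch further and fire sooner. In practice, wall-deficient strains appear not to fire under this shock at all, leaving no delay to measure. Contacts between wall and membrane may contribute to sensing, although the data are sparse and other physiological differences could be responsible. The direction has to be learned for each stimulus, since with salt a wall-deficient strain can outperform walled cells.

The appropriate choice is thus a walled wild type. Perfuse it with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺, then change abruptly to deionized water with 50 µM CaCl₂. Expect responders to begin after roughly a quarter of a minute. Because spikes average only about 6%, define onset as the first of two consecutive frames in which the green/red ratio stands more than 3% above baseline.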